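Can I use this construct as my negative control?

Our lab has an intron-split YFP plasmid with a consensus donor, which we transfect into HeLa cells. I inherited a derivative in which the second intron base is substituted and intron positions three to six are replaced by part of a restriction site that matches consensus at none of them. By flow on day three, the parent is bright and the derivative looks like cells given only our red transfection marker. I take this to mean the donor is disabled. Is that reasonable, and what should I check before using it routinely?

A hasty verdict would reject a good control by calling it a single donor mutant and ignoring the rest of the site. Your reading is the expected one.

The worry about single mutants applies when the last exon base and intron positions three to six still match consensus. In an overexpressed reporter, such a mutant can leave a large share of cells fluorescent, probably because the flanks maintain U1 pairing and plasmid abundance compensates for imperfect splicing. Your derivative has lost the intronic flank to the restriction site. It already combines a donor change with a flank change, so it should be dark and needs no further mutation.

Carry on with the ordinary checks for an inherited control.

1. Sequence the plasmid. Confirm the changes you describe, and make sure the promoter and YFP coding regions are intact, since an unrelated defect would also give dark cells.

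2. Transfect equal amounts of parent and derivative in separate wells, each with the red marker. Keep your marker-only well, and add a YFP-only well for compensation.

3. Harvest everything on day three and gate on live, single, red cells. Similar marker levels will show that poor delivery does not explain the difference.

4. Set the YFP threshold on the marker-only sample and apply it unchanged to the others. Record percent positive and median intensity.

5. If the derivative stays at background in independent transfections, adopt it and include it in each run.

In your methods, describe both alterations, because this construct cannot tell you what the second-base substitution does alone. Also, fluorescence only reports whether working YFP is made. If you want to say that the intron is retained, or that a different junction is used, run RT-PCR and sequence the products. For a dark flow control, the checks above are sufficient.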